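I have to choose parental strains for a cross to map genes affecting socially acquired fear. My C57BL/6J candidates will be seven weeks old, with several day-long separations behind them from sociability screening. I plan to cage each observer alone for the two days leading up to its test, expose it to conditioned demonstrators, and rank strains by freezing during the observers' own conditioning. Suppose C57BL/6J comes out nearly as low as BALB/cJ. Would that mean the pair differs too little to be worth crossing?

I couldn't conclude that, because my housing could shrink the gap. Two days alone lowers freezing in young C57BL/6J observers with earlier day-long isolations, mainly during the conditioning trials I want to rank. It leaves BALB/cJ freezing unchanged. I could discard a useful cross over a housing effect.

I'll keep observers of both strains with their cagemates before and between sessions, separating them only briefly for procedures. I'll also score the initial tone-only responses separately as the cleaner social measure, and choose the parents from those group-housed animals.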